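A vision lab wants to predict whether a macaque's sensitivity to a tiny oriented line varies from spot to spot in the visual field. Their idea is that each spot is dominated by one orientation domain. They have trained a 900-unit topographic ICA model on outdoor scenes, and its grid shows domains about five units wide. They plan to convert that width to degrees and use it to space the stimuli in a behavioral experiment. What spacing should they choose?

Every model unit has two positions, its slot on the grid and its receptive-field center, and one can substitute for the other only under smooth global retinotopy.

**Question 1. Can five grid units be converted to degrees?**

They cannot as things stand. Topographic ICA groups units by correlated energy, which yields only local retinotopy. A vertical domain and a faraway horizontal domain may respond to the very same spot, leaving neither dominant. Any stimulus spacing must come from domains demonstrated in visual space.

**Question 2. How should the lab look for such domains?**

They should fit Gabors, rejecting any with mean absolute error over 12.5% of the filter's range. The essential move is then to replot the units at their fitted centers, unsmoothed, on a color wheel spanning 180°, keeping the grid picture only as a reference.

Next they sort the units into four equal orientation bands, and repeat with five and six. For a band with M members, they cut the field into B equal cells, with B roughly M, and obtain each cell's fraction p of the members. The score is D = Σ p log(pB), with empty cells counting as zero. Its percentile comes from scoring 10,000 uniformly random sets of M points in that field.

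They should also permute orientations over the fixed centers, since uneven sampling of the field can inflate D, and verify that artificial domains are detected at this unit count and field size with realistic scatter.

**Question 3. Which outcome would justify a spacing?**

Only visible domains with a high D that also stands out from the permutations would do so. Their spacing could then be measured in pixels and converted to degrees. A typical score reveals no domains, and one in the bottom 5% indicates unusually even spreading. These are the likely outcomes for standard topographic ICA, and in either case the model supplies no spacing for the experiment.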